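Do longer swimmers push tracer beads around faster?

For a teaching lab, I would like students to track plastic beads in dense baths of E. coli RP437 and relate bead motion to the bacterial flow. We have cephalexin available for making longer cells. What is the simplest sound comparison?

Most people would just compare treated and untreated cultures. However, cephalexin can make wild-type W3110 much clumpier, so check RP437 before crediting length with any change in bead motion.

Wash both baths alike, match them at your maximum volume fraction, and watch for permanently stuck clusters over a whole session, even if swimming looks normal. If neither clumps, keep your strain. Otherwise, try deleting flu, the Antigen 43 gene, for both lengths and recheck dispersal and swimming. That approach is usable in W3110 but unproven here. Give students only dispersed baths, matched in volume fraction and chamber height.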